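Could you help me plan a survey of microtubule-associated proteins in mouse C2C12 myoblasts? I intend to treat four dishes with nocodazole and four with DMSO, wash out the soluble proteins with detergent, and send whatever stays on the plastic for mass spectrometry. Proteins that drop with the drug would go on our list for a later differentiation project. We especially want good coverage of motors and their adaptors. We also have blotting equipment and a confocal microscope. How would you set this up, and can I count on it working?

Plan to follow up more than the proteins that drop. In extracted U2OS cells, nocodazole lowers tubulin but raises dynein, dynactin, BICD2 and LIS1, so your rule would discard some of the very proteins you want. That rise isn't established in myoblasts, so check for it first.

1. Titrate nocodazole around 6 µM for one hour against DMSO. Expect a few microtubules to survive.
2. Extract on the dish for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Dissolve the residue in 8 M urea.
3. Blot equal cell equivalents of replicate residues for tubulin, EML4 or MAP4, the dynein subunit DYNC1LI1 and a histone. Normalise to the histone. Dynein must serve as neither a loading control nor a positive control.
4. Confirm that tubulin and EML4 or MAP4 fall. If tubulin holds, re-titrate and check the extraction.
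5. Look at dynein. If it rises or stays level, depletion misses it, and you should image unchanged candidates too. If it falls, depletion detects it, although other proteins could still relocate.
6. Run the mass spectrometry and rank by depletion, keeping the proteins that rise.
7. Image candidates with and without nocodazole, both before and after extraction, to see which structure holds each one. This step does most to prevent a wrong rejection.

Is it sure to work? No. The procedure is workable in U2OS cells, but it hasn't been shown to beat alternatives, and your cells may need different conditions. The pilot blot tells you whether to adjust before paying for mass spectrometry.

Accept proteins that fall with tubulin and lie on microtubules, and keep every suspected motor or adaptor on the list until you have imaged it.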